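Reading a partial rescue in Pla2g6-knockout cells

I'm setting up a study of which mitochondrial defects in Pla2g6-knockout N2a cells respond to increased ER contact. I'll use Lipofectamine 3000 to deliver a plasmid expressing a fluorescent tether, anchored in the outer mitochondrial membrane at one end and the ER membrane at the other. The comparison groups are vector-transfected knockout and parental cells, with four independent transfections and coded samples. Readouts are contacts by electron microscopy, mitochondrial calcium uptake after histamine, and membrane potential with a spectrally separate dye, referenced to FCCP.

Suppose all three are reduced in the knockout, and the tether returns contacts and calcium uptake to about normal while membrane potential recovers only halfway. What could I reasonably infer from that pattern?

The tether forces the membranes together without restoring PLA2G6, so whatever recovers can do so without the enzyme. The question is whether the handling could create either the rescue or its shortfall.

Lipofectamine and plasmid DNA can stress cells and lower membrane potential, but both comparison groups receive them too. Incomplete transfection could dilute a population average, although that should dilute all three readouts. To explain the pattern alone, contacts and calcium uptake would have to overshoot in expressing cells, or the assays would have to sample different populations. The tether's fluorescence makes this easy to check.

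The tether could also do more than restore contacts, since excessive or very tight junctions can overload mitochondria with calcium and depolarize them. With contacts and uptake both near normal, overload large enough to explain half the original deficit is unlikely. It would show up as poorer potential in the brightest cells.

Finally, potential dyes respond to loading and mitochondrial content, and fluorescent proteins can contaminate their signal. Spectral separation and the FCCP reference deal with most bleed-through and background. FCCP does not correct for mitochondrial mass, but measuring intensity within mitochondria at a non-quenching dye concentration largely does. Normal calcium uptake alongside incomplete polarization is also physically reasonable, because a moderately reduced potential still provides a large driving force and uptake depends steeply on local calcium concentration.

The pattern therefore supports the inference that increasing ER contact is sufficient to restore histamine-evoked mitochondrial calcium uptake and to repair part of the potential defect. Reduced contact probably contributes to both. The remaining deficit may reflect another consequence of losing PLA2G6, such as altered inner-membrane lipids, but could also reflect slower recovery or functions of native contacts that an artificial linker lacks. Halfway recovery does not establish that exactly half the defect is independent of contact, or that calcium mediates the improvement in potential.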